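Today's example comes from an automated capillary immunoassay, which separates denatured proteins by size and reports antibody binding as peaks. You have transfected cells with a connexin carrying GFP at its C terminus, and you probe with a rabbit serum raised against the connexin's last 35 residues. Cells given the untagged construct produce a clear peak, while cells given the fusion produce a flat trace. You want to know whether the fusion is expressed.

That trace cannot tell you yet. A serum against a short tail may depend on very few epitopes. If these need the free terminal carboxyl group, attaching GFP abolishes binding, although every residue remains and the sample is denatured. Nobody can give you reliable odds, so test it. Rerun both lysates with anti-GFP or an antibody against a distant region, looking for the connexin's apparent mass plus about 27 kDa. A peak there means your serum misses the fusion. If no antibody finds one, expression remains unconfirmed.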